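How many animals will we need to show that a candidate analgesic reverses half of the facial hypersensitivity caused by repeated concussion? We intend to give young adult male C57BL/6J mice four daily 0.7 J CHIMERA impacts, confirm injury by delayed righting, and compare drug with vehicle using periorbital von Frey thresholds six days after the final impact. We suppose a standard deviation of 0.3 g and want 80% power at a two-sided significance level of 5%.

The group size depends on the deficit available to reverse, so begin with how that deficit arises.

1. Impacts centered over bregma lower day-six thresholds by roughly 0.8 g. Identical impacts about 5 mm forward leave them near sham.

2. For this calculation, assume that a fraction p of mice receive all their impacts at bregma and the rest at the forward site, whose deficit we approximate as zero. The mean deficit is then 0.8p grams. This is a simplification that does not describe intermediate positions.

3. Assume that the drug restores half of any deficit and leaves normal thresholds alone. The difference between drug and vehicle is d = 0.4p grams.

4. With standard deviation s, the normal approximation gives n = 2 × (1.96 + 0.84)² × s²/d² per group. For s = 0.3 g, this is about 9/p².

5. When p is 1, you need about nine mice per group, or ten allowing for the t test. When p is one half, you need about 36, before counting the extra scatter from mixing sites. As p approaches zero, no practical group size will do.

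6. Your injury check cannot tell you p. Either site delays righting by close to a minute, so a cohort can match the intended energy, impact count and righting time while offering the drug almost nothing to reverse.

The most valuable step is therefore to bring p to 1. Fix each head by external landmarks so that the midline impact is centered over bregma, and ink the piston to verify contact. Deliver the four daily impacts under isoflurane, and include shams with the same anesthesia. Measure thresholds blind on day six, and confirm that injured mice given vehicle fall below sham before interpreting the drug comparison.

On your supposed variability, plan for about ten mice per group, with impacts verified at bregma.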